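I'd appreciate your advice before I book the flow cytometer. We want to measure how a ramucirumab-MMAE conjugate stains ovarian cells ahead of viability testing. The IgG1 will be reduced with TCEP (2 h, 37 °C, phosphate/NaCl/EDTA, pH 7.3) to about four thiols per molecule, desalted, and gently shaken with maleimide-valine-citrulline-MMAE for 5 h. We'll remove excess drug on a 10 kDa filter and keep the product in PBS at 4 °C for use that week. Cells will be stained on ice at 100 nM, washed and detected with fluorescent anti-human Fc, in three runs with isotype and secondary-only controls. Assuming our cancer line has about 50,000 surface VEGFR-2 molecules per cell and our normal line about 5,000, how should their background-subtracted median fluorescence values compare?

Following the antibody through, I see it lose about two of its four interchain disulfides during reduction, then have those thiols capped over five hours. Could it fall apart during shaking, filtration or storage? The 10 kDa filter would retain fragments, so it offers no reassurance. However, extensive noncovalent contacts hold the light chains to the heavy chains and the CH3 domains together. Separating them substantially takes denaturing conditions, which neutral buffer and a week at 4 °C don't provide. Even losing half the active antibody would leave 50 nM, far above ramucirumab's subnanomolar dissociation constant.

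Next it meets cold cells and saturates their accessible receptors. Could it disappear during the washes and secondary incubation? Tight binding limits dissociation and ice suppresses internalisation, so losses should be small and similar in both lines if the tubes stay cold until acquisition.

I would book the cytometer and expect the cancer line to give roughly ten times the normal line's background-subtracted median fluorescence. Use a bright secondary in excess and subtract each line's own isotype background, since the dimmer signal from 5,000 receptors will limit the ratio's precision.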